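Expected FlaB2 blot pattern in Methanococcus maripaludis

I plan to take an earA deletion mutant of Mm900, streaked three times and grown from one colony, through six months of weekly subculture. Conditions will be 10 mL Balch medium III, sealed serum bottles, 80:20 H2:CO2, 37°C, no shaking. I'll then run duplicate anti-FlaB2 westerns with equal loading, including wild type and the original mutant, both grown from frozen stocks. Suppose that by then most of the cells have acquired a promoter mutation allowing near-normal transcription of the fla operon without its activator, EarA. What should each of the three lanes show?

EarA activates transcription of the fla operon, so deleting it leaves flaB2 intact but barely expressed. A promoter mutation that restores transcription should therefore restore the protein, with normal processing and glycosylation.

Contamination by cells carrying earA could give the same band, but three streakings and a single-colony start make carryover unlikely, and sealed bottles offer little opportunity for another strict anaerobe to enter. Here the promoter mutation already accounts for expression in most cells.

Wild type should show a strong FlaB2 band, the original mutant from frozen stock little or none, and the six-month culture a band of the same size as wild type at close to its intensity.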